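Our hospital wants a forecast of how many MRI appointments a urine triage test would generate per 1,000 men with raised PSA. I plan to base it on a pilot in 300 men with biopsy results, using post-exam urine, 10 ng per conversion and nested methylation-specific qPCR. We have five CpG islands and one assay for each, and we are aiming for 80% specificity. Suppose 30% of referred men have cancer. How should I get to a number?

Settle how the islands are measured first, because your forecast inherits their positive rates. In this kind of urine testing, assays on different regions and strands of one island often detect different patients, even after a rectal exam. Your single assays would leave detectable cancers out.

Give each island an opposite-strand partner in another region, with outer primers under 200 bp apart. Score the island positive when either amplifies and count it once, giving each man a score from zero to five.

Per island, expect a few to about 25 percentage points more sensitivity than the better assay alone, usually with a smaller loss of specificity. Those extra false positives need appointments too. The benefit to a whole panel is unsettled, so take the forecast's inputs from your pilot's panel scores.

Choose the lowest score cutoff that reaches 80% specificity, and read off its sensitivity and actual specificity as fractions. Request 300 × sensitivity + 700 × (1 − specificity) appointments per 1,000 men, using those paired-assay values.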